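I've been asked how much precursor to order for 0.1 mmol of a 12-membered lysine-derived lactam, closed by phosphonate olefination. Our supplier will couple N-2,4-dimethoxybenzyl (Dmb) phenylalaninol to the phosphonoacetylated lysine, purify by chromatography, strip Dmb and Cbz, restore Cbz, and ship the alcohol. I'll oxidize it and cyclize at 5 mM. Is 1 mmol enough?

This route puts a large group next to the future electrophile, where it could bar the other end's approach. Dmb on that central amide can shut down this closure, probably by crowding the aldehyde. When it is wanted as a folding aid, it goes on the lysine ε-nitrogen, by reductive amination ahead of phosphonoacetylation.

To interfere, though, it must still be attached when the ring forms, and ours comes off before shipping. I'll be cyclizing the ordinary precursor with two NH amides, which gives about 20%. That makes roughly 0.2 mmol before handling losses, so I'll order 1 mmol by the route as written.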